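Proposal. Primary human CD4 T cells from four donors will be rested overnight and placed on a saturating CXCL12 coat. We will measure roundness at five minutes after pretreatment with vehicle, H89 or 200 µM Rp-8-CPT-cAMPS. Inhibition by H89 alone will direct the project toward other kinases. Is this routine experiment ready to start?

Review. A change of direction here rests on a negative result from a competitive antagonist at maximal stimulation. Such a result is ambiguous, because activated cells may make enough of the competing molecule to displace the drug.

In the CEM line, CXCL12 raises cAMP, partly through calcium and despite engaging Gi. Rp-8-CPT-cAMPS can fail there at high chemokine doses, probably through competition, while working at doses three- to fourfold lower. For primary cells this is only a suspicion, but you risk abandoning the right kinase.

Before starting, add coats at a third and a quarter of the planned concentration, keeping the antagonist constant and confirming that controls still deform. Include resting cells under each treatment, since an effect on them alone argues for less stimulus. Then use a PKA biosensor, which should show activity escaping at the high dose if the suspicion is right. Turn to other kinases if deformation persists with PKA demonstrably suppressed.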